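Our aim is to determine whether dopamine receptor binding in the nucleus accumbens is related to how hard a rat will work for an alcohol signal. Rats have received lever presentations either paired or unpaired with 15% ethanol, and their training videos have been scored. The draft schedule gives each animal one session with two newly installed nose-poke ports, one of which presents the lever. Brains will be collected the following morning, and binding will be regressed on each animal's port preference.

Tissue collection will be postponed until four daily tests without ethanol are complete. The regression needs a valid behavioral score, and a first test can miss conditioned reinforcement by an ethanol cue. Preference may appear only on certain later days, and only in sign-trackers, so collecting brains early could leave us correlating binding with noise.

1. We will identify sign-trackers from lever engagement during training.
2. We will calculate active minus inactive pokes for every rat each day. The paired mean minus the unpaired mean will estimate reinforcement.
3. We will model group, port and session together, with prespecified, corrected comparisons that include sign-trackers against other paired rats.
4. If reinforcement is supported, we will relate binding to each rat's four-day mean score within groups, since pooling can inflate correlations.

Brief habituation will not replace any test, because it does not ensure an immediate effect, and masking by exploration remains unproven. The delay is documented by one laboratory, whereas others commonly detect food-cue effects in a single session without describing habituation. We will therefore plot both ports daily to check whether preference emerges or fades here.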